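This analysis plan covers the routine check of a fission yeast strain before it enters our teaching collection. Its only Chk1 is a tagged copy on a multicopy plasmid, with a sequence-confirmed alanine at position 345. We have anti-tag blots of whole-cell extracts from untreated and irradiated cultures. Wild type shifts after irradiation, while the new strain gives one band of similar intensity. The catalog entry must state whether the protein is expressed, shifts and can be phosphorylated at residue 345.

The usual first step is to compare treated and untreated lanes against wild type, and that will suffice here. A missing shift misleads when a mutant might retain phosphorylation too weak to see, which calls for immunoprecipitation and phospho-S345 and tag blots. This protein has alanine at that position, so there is no weak S345 signal to uncover. We will confirm band size and loading, then record the protein as expressed, without a visible shift and nonphosphorylatable at residue 345. The entry will make no claim about other sites.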